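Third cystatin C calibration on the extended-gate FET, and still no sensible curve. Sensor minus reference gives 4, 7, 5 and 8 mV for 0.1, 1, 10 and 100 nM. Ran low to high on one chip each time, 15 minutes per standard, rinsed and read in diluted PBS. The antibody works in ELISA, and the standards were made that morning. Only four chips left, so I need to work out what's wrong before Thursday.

My best bet is charge screening or too little active antibody on the gold, since ELISA doesn't show that it survives coupling. Treat 4 to 8 mV as flat until you know the blank scatter.

- Screening: the Debye length is about 2.4 nm in 0.1× PBS, well short of an antibody. Bind in 1× and read in 0.01×, using one bottle for the baseline and every reading.
- Poor coupling: if you use EDC/NHS, make it fresh, activate for 15 minutes, then add 50 µg/mL antibody in pH 5 acetate. Remove any Tris, glycine or BSA from the stock first.
- A moving reference gate: protein contact can shift its potential despite BSA blocking and steady blanks, so subtraction may hide signal. Plot your existing channels separately first. If the reference moves with protein but not buffer, try storing both gates overnight at 4 °C in 10 nM lysozyme in 1× PBS. This nanobody treatment may not transfer to antibodies, so check that the reference flattens and binding survives.
- Drift or readout: check the reference electrode, and confirm that a 10 mV bias step registers on each channel.

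Before spending a chip, coat spare gold alongside a no-antibody control, add 100 nM cystatin C, and develop with an ELISA detection antibody against another epitope. Colour above the control points to screening, the reference gate or readout, while none points to coupling. Include a piece rinsed in your reading buffer to catch antigen washing off.

Then use one chip for three blank incubations followed by 100 nM. If that clearly beats the blanks and the reference stays steady, calibrate on the other three. If it stays flat despite confirmed binding, try ferri/ferrocyanide impedance for Thursday, and Fab fragments later.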